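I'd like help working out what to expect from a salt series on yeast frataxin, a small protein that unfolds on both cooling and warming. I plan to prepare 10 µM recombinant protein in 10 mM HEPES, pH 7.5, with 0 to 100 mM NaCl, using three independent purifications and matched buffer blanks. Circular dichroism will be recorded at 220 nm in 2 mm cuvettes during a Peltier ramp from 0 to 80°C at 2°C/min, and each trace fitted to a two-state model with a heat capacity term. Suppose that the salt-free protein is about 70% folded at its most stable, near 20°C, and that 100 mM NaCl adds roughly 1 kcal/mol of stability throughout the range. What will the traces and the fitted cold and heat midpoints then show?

Salt will deepen the CD signal at its most negative point and push the midpoints apart. Roughly, expect the cold midpoint to fall from 7°C to −2°C and the heat midpoint to rise from 33°C to 42°C at 100 mM NaCl. The salt-free trace will lose helical signal on both sides of 20°C, whereas the high-salt trace will have a broader trough and only part of its cold transition.

A protein that is 70% folded has an unfolding free energy of about 0.5 kcal/mol. Adding 1 kcal/mol makes it about 93% folded, and a uniform increase leaves maximum stability near 20°C. The stability curve is approximately an inverted parabola, so the distance from its peak to each midpoint scales with the square root of its height. Tripling the height widens that distance about 1.7-fold. My temperatures assume an unfolding heat capacity change of roughly 1.8 kcal/mol/K, which gives about 13°C on either side without salt and 22°C with it.

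At 0°C, the protein should therefore be roughly 20% folded without salt and 60% folded with it. The high-salt cold midpoint will probably lie just below your ramp, so report it as an extrapolation, less precise than the heat midpoint. Fit the series with a shared folded baseline, since the salt-free protein never approaches full folding. Intermediate salt concentrations should fall between these two traces.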